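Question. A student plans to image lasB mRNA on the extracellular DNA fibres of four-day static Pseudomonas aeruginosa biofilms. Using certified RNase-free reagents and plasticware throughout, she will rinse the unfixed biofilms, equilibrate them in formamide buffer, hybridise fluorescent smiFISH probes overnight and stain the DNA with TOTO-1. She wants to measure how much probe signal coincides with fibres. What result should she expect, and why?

Model answer. Degradation by contaminated reagents is the usual fear in RNA work, but her RNase-free supplies make that unlikely. More important is that she seeks a molecule while it remains bound to something else. Binding assays report exposed sites, so a target packed into an assembly looks scarce. Lipid-anchored proteins, for example, can partly fail to enter detergent once aggregated, probably because the lipid is tucked inside.

Here the assembly is the fibre, whose DNA blocks access to the RNA, probably by pairing with it. She should expect well-stained fibres with little or no probe signal, and might mistakenly decide that the matrix lacks lasB mRNA.

To see the transcript, she must partly digest the DNA before hybridising. RNase-free DNase I at 0.05–0.1 mg/mL for 30 minutes at 37°C exposes the RNA while leaving fibres visible. Because batches vary and excess enzyme destroys the matrix, she should compare 0, 0.02, 0.05 and 0.1 mg/mL, digest her negative controls equally, and use the lowest dose that gives distinct signal on continuous fibres.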